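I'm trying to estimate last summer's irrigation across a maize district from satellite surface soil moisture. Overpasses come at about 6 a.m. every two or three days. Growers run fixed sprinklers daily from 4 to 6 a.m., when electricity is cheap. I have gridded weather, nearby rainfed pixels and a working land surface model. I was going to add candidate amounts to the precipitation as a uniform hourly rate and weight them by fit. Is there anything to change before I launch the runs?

Put each candidate's irrigation into the 4–6 a.m. slot. Uniform drizzle can leave the model drier even in the daily mean, so it needs extra water to match the satellite. Just 0.01 cm³/cm³ can shift the retrieval by 20% or more, and your season could finish about half too high.

That isn't found everywhere, so check it. Run both schedules with equal water, then vary the total for S = Δmoisture/Δirrigation. Morning-run minus uniform-run mean overpass moisture, divided by S, approximates your error.

Inspect offsets in the rainfed pixels, but don't rescale to unirrigated climatology. Draw about 100 amounts per 16–24 day window, avoiding a prior that extends disproportionately high. Use normalized weights proportional to exp(−Σ(observed − simulated)²/(2σ²)), where σ is the satellite error standard deviation. Subtract precipitation from the weighted mean input, then resample states for the following window.

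Finally, tune the window on synthetic morning-irrigated seasons retrieved under both schedules. Compare seasonal totals, because excellent weekly correlation won't expose this error.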